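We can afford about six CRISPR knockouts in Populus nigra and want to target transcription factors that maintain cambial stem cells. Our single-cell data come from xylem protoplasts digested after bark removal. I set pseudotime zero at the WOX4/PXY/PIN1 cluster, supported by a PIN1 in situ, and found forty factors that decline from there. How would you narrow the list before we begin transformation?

Establish what that starting cluster is before choosing targets. Bark removal takes most stem cells away, and differentiating rays can then lead for all three markers. Rays also cross young xylem, which could explain your in situ. Your declining factors might actually rise during ray maturation.

Obtain RNA-seq references from laser-dissected fibers, vessels and rays, ideally three replicates from equivalent internodes. Cut rays centrally in tangential sections to avoid fibers. Score each cluster by whole-transcriptome correlation and by shared genes enriched at least twofold at adjusted P below 0.05. Accept concordant matches. Experience across labs is mixed, so let this comparison decide for your trees, with photosynthesis genes as a further check for rays.

If your root matches rays, make it a terminus. Trace the endpoint programs back to candidate ray and fusiform precursors, confirm that meristem gene sets peak there, and rerank your factors.

Also inspect ANT and PEAR1. If both are nearly absent, sample the bark side before committing, because the stem cells you want may be missing.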